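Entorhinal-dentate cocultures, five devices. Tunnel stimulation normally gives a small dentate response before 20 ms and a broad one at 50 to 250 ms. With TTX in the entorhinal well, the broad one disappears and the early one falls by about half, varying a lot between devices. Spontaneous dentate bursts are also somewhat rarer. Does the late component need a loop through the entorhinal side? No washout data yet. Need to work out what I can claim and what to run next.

Possibly, but for now you can only claim that entorhinal TTX abolishes the late response. The halved early response suggests TTX reached the tunnels, which can happen even with the entorhinal level kept lower, and weaker input could simply fail to ignite a local dentate burst. Rarer spontaneous bursts fit either leakage or lost entorhinal drive.

- First, replace TTX with 10 µM NBQX and 50 µM D-AP5, which spare conduction even if they enter the tunnels. Keep the entorhinal level lower and confirm that evoked bursts there stop. Losing the late response with the early one intact supports a loop.
- Without drugs, reduce stimulation until the early response halves. If the late one survives, weaker input alone is an unlikely explanation.
- Stimulate dentate directly during treatment to check for leakage into that well, then wash out and confirm recovery.

Meanwhile, check your five devices individually. Any that lost the late response while keeping the early one already favor a loop.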